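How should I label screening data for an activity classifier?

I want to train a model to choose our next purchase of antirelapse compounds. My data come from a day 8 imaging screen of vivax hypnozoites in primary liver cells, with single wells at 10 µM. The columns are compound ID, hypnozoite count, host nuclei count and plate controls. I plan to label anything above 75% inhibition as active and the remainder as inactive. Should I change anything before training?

Add a third label, "unresolved", for wells with roughly 20% or greater loss of host nuclei, regardless of inhibition.

The images count parasites that have not been cleared, including damaged ones. Clearance often fails in injured hepatocytes, so a selective compound tested above its toxic threshold can leave a normal count. Your rule would teach the model to avoid that chemistry. Toxicity can also lower counts nonspecifically, contaminating the active class.

First, calculate nuclei loss as 100 × (1 − test nuclei/vehicle nuclei) on each plate. Withhold the unresolved compounds from training and request retests at 1 and 0.1 µM. Promising ones need about twelve threefold dilutions from 50 µM, in duplicate, with nuclei recounted. Label them active only if inhibition repeats at doses that spare the host. Apply that confirmation to your apparent hits too, because single wells often miss toxicity.

Most unresolved compounds will probably prove nonselective, though the recovery rate is unknown, so do not guess their labels. Also, your negatives mean only "inactive by day 8", since drugs like primaquine need longer.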